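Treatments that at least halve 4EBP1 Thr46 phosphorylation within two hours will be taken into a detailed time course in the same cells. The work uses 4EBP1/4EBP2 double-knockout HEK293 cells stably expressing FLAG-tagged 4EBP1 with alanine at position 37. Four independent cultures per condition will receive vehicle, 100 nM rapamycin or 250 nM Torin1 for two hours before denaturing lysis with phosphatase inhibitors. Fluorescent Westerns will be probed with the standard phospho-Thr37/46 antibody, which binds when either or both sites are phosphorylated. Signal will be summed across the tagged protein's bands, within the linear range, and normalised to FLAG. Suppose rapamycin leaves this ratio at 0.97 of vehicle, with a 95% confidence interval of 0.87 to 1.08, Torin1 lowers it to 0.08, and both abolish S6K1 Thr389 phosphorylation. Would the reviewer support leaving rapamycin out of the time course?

An antibody that binds when either Thr37 or Thr46 is phosphorylated could conceal the loss of one phosphate as long as the other remained. In wild-type protein, that would make an unchanged signal ambiguous. Here, however, position 37 is alanine and cannot be phosphorylated, so it cannot sustain the signal. Endogenous 4EBP1 and 4EBP2 are absent, and measurement is confined to the tagged protein's bands. The ratio can reasonably be attributed to Thr46.

The substitution might impair antibody binding, or nonspecific signal might obscure a decline. Torin1 answers both concerns, because a fall to 0.08 shows that nearly all the signal depends on mTOR activity and that the phosphate can be lost within two hours. Changes at other sites could redistribute the protein among bands, but summing them accounts for that. FLAG normalisation covers changes in abundance, working in the linear range excludes saturation, and denaturing lysis with inhibitors limits changes after harvest.

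Could the rapamycin simply have failed to act? The loss of S6K1 Thr389 phosphorylation shows that it reached and inhibited its target. The contrast also makes biological sense, since rapamycin restricts mTORC1 activity towards some substrates much more than others, whereas Torin1 blocks the catalytic site directly.

The mutant might respond differently from native 4EBP1, and longer exposure to rapamycin might have further effects. Both possibilities limit how broadly the result can be stated, but neither affects a selection rule concerning two hours of treatment in these same cells. That rule requires a ratio of 0.50 or less. Across four independent cultures, the interval extends down only to 0.87, a reduction of 13%, so the data exclude the required effect by a wide margin.

Leaving rapamycin out is supported with high confidence, and no additional control is needed for that decision. The time course should proceed with Torin1.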